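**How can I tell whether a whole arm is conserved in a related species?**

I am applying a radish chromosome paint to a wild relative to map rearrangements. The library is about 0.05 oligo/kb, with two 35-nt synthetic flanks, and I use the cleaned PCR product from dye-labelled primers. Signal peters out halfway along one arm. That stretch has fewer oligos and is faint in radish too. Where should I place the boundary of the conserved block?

Don't place it yet, because you may be measuring your detection limit. First make that stretch clearly visible in radish.

Add four secondary oligos, each labelled at both ends with your primer dye. Use both flank sequences and both reverse complements, leaving off the 2 nt next to the genomic insert. It is tempting to order only two so that they cannot anneal together, but both strands of your product hybridize, presenting four distinct sites. Filling them all raises the theoretical dye count per strand from three to five, and a gain survives pairing in solution.

Premix the four at 10 µM. Use about 1 µL with 1 µL of probe in 18–20 µL of your usual hybridization mix, denature together, and incubate on the denatured slide overnight at 37°C before washing.

This has not been widely validated, so compare zero, two and four secondaries on radish at the same exposure. Then map the relative, looking for the missing segment on other chromosomes. Darkness alone does not establish a breakpoint, since repeats without oligos never paint.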